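Four days after a mouse's heart attack, most fibroblasts containing the activation protein αSMA show no signal from its fluorescent reporter, probably because the reporter trails behind. They get sorted as negatives, and blur the comparison.

Now take cultured cells given four plasmids together. Many that display one marker fail to express all four, and nobody knows why. Count them as complete, and you understate what a complete cell produces. Each time, cells aren't what their group's label says.

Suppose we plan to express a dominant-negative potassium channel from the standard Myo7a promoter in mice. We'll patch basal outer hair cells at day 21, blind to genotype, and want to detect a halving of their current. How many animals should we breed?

That calculation assumes every cell in the treated group is treated, and untreated members shrink any difference. Our transgenic label is as unreliable as the sorting gate or the lone marker. Here the expected difference is close to nothing, so any number of mice could wrongly clear the channel.

You have to know that this promoter reports only the canonical isoform: strong in inner hair cells, weak in apical outer cells, essentially absent from basal ones. Their MYO7A seems to start elsewhere in the gene. Replace it, for example with CAG, a floxed stop and the coding sequence, crossed to Gfi1-Cre, using Cre-only controls. Count expressing cells in each turn at day 21, and calculate animal numbers once basal coverage is confirmed.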